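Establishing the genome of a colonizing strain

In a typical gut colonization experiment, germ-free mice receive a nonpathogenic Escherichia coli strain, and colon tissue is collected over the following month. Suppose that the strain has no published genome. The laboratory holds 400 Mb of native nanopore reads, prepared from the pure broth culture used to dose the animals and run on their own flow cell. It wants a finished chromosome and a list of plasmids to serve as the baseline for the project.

The source of the DNA decides how much sorting the reads require. When a library is made from colonized tissue, most molecules are mammalian, and even those that fail to align to the host include host repeats. Assembling them all can create spurious plasmids and a knotted graph. For such libraries, one additionally selects reads bearing Dam adenine methylation, which E. coli carries and mice do not.

These reads come from the dosing culture, sampled before it met a mouse. There is no host DNA to exclude, and ordinary isolate assembly is appropriate.

Begin by trimming adapters and discarding reads of poor quality. Be gentle with length filtering, since an entire plasmid may be only a few kilobases long.

Next, calculate depth as total retained bases divided by expected genome size. For a genome near 5 Mb, the full 400 Mb supplies about 80-fold coverage. This figure can be taken at face value, because essentially all the DNA is bacterial.

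Assemble the retained reads with a long-read assembler, and polish with a model matched to the pore chemistry and basecaller. Then view the assembly graph. The chromosome should normally close into a single circle, with plasmids forming separate components. Unresolved branches usually mark bacterial repeats that the reads were too short to cross.

Verify the result by aligning the reads to it. Abrupt changes in depth, or many alignments ending at one position, suggest a misjoin. Examine small circles for tandem copies of the same sequence, which assemblers sometimes produce, and inspect leftover reads for plasmids that were missed.

Finally, annotate the genome and record each plasmid's length, replication genes and depth relative to the chromosome. This assembly is the baseline for the later samples.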